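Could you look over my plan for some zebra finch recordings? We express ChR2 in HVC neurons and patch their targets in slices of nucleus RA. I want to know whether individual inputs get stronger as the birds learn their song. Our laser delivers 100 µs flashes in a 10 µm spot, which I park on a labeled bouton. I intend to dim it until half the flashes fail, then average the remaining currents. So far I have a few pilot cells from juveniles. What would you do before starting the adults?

I would change how you set the light. A barely effective flash may depolarize a bouton so slowly that little calcium enters. Successes can then be late, jittery and miniature-sized, around 40% of the unitary current, so your age comparison could miss a real change.

At every bouton, raise pulse energy (power × duration) from below threshold, taking 80–100 trials per level. Search at least 10 ms after each flash. Plot failure rate, success amplitude, latency and latency SD separately. Measure strength at the lowest energy where amplitude and failures have both leveled off and timing is tight. A further amplitude step beyond that plateau suggests another fiber.

Let the small spot provide isolation. At your working energy, move it in 2 µm steps and confirm that responses vanish within about 10 µm. Finish with TTX, which should abolish them, although that does not prove release was normal.

Evidence for this effect is limited and labs disagree, so check it in finches at both ages by comparing threshold and plateau responses with miniature and electrically evoked currents.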